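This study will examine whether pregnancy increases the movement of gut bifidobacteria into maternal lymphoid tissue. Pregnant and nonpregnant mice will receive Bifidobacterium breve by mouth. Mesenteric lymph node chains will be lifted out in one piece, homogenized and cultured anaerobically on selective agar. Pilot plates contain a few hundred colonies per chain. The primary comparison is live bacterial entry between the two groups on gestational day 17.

A chain removed in one piece includes the lymphatic vessels and fat between its nodes. Bacteria in that material or on the capsules could produce the entire pilot yield, so a group difference in colonies need not reflect entry.

Each group will therefore be divided between culture and imaging. Imaging specimens will remain untrimmed and will be cryosectioned longitudinally at 10 µm across several depths. Sections will receive B220, CD3, DAPI and an anti-Bifidobacterium antibody, checked against undosed controls. Because antibodies also label debris, only intact cells will qualify.

The primary outcome will come from complete sections tiled at about 40×. Every bacterium will be allocated to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. We will compare the counts and the fraction within the two zones, using equal sampling effort and treating each mouse as one observation.

Live entry will be considered supported only where positive cultures accompany bacteria in those zones. Conclusions will be restricted to day 17. Evidence on the size of the peripheral contribution is sparse, so we will measure it in both groups.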